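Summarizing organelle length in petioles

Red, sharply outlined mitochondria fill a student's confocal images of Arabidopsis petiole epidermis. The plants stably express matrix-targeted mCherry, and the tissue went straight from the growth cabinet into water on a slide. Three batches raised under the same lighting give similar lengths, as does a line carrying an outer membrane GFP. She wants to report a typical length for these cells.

Calculate each plant's median mitochondrial length, then report the mean of those medians with a confidence interval across plants. Reproducible lengths can mislead when all samples have been stained with MitoTracker Red, which can make mitochondria look larger and more elongated. Here the red signal comes from an encoded protein and the tissue was simply mounted in water, so there is no staining bias to test. The outer membrane line also supports the measurement. She can present her value as the baseline, stating the marker, cell layer and light conditions.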